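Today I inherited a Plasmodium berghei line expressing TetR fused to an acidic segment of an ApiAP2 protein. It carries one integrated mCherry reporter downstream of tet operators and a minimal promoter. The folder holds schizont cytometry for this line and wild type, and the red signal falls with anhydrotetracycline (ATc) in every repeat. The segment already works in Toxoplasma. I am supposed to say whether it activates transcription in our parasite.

What would I see if the segment did nothing? Possibly these same plots. TetR by itself can drive such a reporter in P. berghei, and ATc pulls TetR and the segment off DNA together. More repeats cannot separate their contributions, and neither can the Toxoplasma result.

So I need a line with TetR alone, integrated as one copy at the same locus, with identical promoters and mCherry. I will check for similar TetR protein levels, then run both lines and wild type as DNA-gated schizonts, with and without ATc. An operator-free fusion line will test operator dependence, and constitutive mCherry will give me a scale.

From the untreated means, I will compute (fusion − wild type) / (TetR-only − wild type). Should TetR-only sit near autofluorescence, I will report fusion minus TetR-only. I can call the segment active only if the fusion is significantly brighter than TetR-only across independent experiments. Repression gets its own column.

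For now, all I can write is that expression is ATc-repressible and the segment's contribution is undetermined.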